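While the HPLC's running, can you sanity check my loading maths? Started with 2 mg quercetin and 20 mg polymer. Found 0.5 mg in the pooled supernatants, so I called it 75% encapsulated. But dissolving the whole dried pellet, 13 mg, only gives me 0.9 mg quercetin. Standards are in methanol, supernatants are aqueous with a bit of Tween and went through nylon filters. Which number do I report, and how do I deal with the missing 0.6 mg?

Report the direct result, which is 45% encapsulation efficiency (0.9/2), with 6.9% drug loading (0.9/13) and 59% mass yield (13/22). Your 75% is arithmetically right, but it assumes that everything you didn't detect in the supernatant reached the pellet. State that total drug recovery was 70%, and list the 0.6 mg as unaccounted for.

I'd look for it in this order:

1. You may have lost particles. About 8 mg of polymer is missing too, and at your pellet's composition that would carry almost exactly 0.6 mg of quercetin, which is suggestive but not proof. Fine particles could have stayed suspended and then been caught on the filter. Spin some unfiltered supernatant harder and longer, and assay any new pellet, along with a solvent rinse of the tubes and stir bar.
2. The nylon may have taken up free quercetin, which it binds readily from aqueous solution. Compare a standard in your Tween medium before and after filtering. If it drops, centrifuge instead, or use hydrophilic PTFE after checking recovery and discarding the first millilitre.
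3. The samples may not match the standards. Quercetin can precipitate from water, and the injection solvent affects peak shape. Dilute the supernatants at least 1:1 with methanol before clarifying, and make standards in the same mixture.
4. Some may have degraded or escaped extraction. Quercetin oxidises at neutral to alkaline pH, so keep samples cold, dark and slightly acidic. Spike blank polymer and take it through your pellet assay, aiming for 90 to 110% recovery.

The quickest check today is to dilute some well mixed, unfiltered supernatant in a solvent that dissolves both polymer and drug, then prepare it like your pellet sample. A pooled total near 1.1 mg closes the balance. If it's still 0.5 mg, look to the glassware and degradation. Keep the used filters too, since extracting them may recover the missing drug.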